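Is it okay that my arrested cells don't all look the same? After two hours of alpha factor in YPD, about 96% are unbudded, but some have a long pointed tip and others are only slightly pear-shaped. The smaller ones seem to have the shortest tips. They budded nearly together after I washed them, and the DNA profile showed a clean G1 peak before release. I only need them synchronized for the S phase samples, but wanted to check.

Yes, that's normal, and your cells are well synchronized. About 96% unbudded, a clean G1 peak and nearly simultaneous budding after release are the checks that matter.

The shapes differ mainly because cells reach the arrest at different times. Those already in G1 stop straight away and have most of the two hours to grow a tip, while those past Start have to finish dividing first. The small ones are probably daughters from that last division, so they've had the least time to make a projection.

I'd keep the protocol as it is. Extending the arrest to even out the shapes gains you little, and risks oversized cells or, in a BAR1 strain, escape as the pheromone is degraded.

For the S phase series, take a time-zero sample and then collect every 5 to 10 minutes for about an hour. At 30°C in YPD, replication usually falls around 20 to 45 minutes after release, though this varies with strain and washing. Keep the wash timing consistent, release into prewarmed medium, and fix a little of each sample in 70% ethanol for a DNA profile. That lets you line up repeats by how far replication has progressed, even if one release runs a few minutes late.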